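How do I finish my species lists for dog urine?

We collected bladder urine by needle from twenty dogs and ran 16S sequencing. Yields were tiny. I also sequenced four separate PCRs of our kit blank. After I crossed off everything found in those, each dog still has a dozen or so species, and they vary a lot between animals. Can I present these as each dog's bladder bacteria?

Best answer: Lists like yours can arise from reagents alone. Most contaminants average one molecule per reaction or less, so pipetting deals each tube a different handful, often missing your blanks.

Restore the crossed-off species and see whether one contaminant dominates across all four blanks. If so, compare within each dog. Where it takes 15% of reads, accept species above 15%, reject those under about 3% (one fifth), and label those between as likely only if no blank contains them. Otherwise, repeat each dog's PCR several times, trusting only consistent species your controls don't account for.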